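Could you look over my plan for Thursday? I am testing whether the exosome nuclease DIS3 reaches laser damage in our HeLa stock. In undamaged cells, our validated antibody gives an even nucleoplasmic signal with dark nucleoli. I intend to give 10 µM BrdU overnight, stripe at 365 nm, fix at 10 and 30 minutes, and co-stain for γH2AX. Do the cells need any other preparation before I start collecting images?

Go ahead and irradiate as planned, then score the percentage of γH2AX stripes containing DIS3, using 20–30 cells per preparation in three experiments. Extra preparation matters when a protein is concentrated in nucleoli, as EXOSC10 is, because its stripes are then easily missed. There, an hour of 40 nM actinomycin D beforehand releases the protein while largely sparing polymerase II. Your dark nucleoli and even staining show that DIS3 is already available in the nucleoplasm. The drug would add needless nucleolar stress, so BrdU sensitization is all you need.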